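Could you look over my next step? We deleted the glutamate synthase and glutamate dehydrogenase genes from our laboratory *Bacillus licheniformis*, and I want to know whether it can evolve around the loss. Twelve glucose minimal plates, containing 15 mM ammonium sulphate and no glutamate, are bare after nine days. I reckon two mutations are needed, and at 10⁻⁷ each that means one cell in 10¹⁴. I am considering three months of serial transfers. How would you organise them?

Hold the transfers and repeat the plating with much more ammonium. Your recipe was designed for enzymes you have removed, and a stand-in such as reversed aspartase may barely work at that level. Your calculation also assumes that both mutations must arrive together. With ample substrate, one may permit growth and the other can follow.

1. Prepare four media: your current agar, that agar with 74 mM urea, agar with 134 mM ammonium sulphate, and agar with both. These amounts come from *B. subtilis*, so check that your wild type tolerates them and can use urea.
2. Put about 10⁷ washed cells on each plate and keep them at 37°C for eight days or longer.
3. Sequence early and late colonies, examining read depth for amplifications.
4. Recreate the mutations separately and in combination, then compare growth rates with the wild type over 0–300 mM ammonium.
5. Knock out the candidate route and select again on the productive medium. Losing the suppressors shows that they depend on it there.

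Consider transfers only if the highest tolerated level also yields nothing.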